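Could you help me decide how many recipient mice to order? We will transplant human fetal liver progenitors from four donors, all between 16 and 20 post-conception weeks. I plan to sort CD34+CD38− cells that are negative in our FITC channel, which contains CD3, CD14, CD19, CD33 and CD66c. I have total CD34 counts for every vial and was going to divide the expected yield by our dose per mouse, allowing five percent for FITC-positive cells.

Hold the order, because that allowance could be far too small. CD66c and CD33 are both broadly expressed by fetal liver CD34+ cells at these ages. Your FITC gate might reject most of them, including phenotypic stem cells.

1. Split the FITC antibodies into individual channels on an aliquot from each donor. Include CD34, CD38, CD45RA, CD90 and CD49f.
2. Block Fc receptors and gate against fetal fluorescence-minus-one controls, with adult blood mononuclear cells as an intensity benchmark. The dominant peak may be positive.
3. Work out what share of CD34+CD38−CD45RA−CD90+CD49f+ cells each antibody would reject. Drop CD66c and CD33 from the mixture unless that share is negligible.
4. Measure your final gate's frequency among CD34+ cells directly. Multiply it by starting cells, viability, CD34 purity and recovery, then divide by your dose to get mice per donor.

There are no dependable reference percentages for this, and staining does not prove that CD66c-positive cells engraft. To learn that, you would need to transplant the positive and negative fractions separately.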